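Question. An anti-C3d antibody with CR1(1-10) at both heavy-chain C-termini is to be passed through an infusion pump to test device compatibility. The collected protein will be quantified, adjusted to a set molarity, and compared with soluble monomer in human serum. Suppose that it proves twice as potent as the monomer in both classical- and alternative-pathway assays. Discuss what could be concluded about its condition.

Model answer. Loss of protein on the tubing, the obvious concern, cannot explain the ratios because concentration is set after collection. The weak point is treating agreement with the number of active units as proof of integrity. When connected units can occupy neighbouring sites, the first to bind may help the second, so an undamaged molecule exceeds their sum. A merely additive result can then be a sign of damage.

In this case the units are CR1 fragments and the sites are clustered C3b. Calling the sample intact would risk approving a device despite a three- to sixfold shortfall in alternative-pathway potency.

Each pathway needs its own expectation. This format normally gives a molar advantage of about 6 to 12 in the alternative pathway, probably through bivalent C3b binding, and about two in the classical pathway, which lacks that synergy. The classical result is therefore acceptable, while the alternative result suggests lost bivalency. Examine the sample for clipping, for example by SDS-PAGE, and repeat both assays beside unpumped material. The pump is implicated only if that material retains the high alternative-pathway ratio.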